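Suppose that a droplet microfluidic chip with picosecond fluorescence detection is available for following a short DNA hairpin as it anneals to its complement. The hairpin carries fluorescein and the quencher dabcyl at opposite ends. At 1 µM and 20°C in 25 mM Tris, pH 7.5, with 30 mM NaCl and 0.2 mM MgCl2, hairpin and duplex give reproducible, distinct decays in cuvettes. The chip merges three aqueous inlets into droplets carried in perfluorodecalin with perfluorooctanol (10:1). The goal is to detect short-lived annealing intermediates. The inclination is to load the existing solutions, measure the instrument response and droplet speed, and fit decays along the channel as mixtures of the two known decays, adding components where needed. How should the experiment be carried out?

Mixing is unlikely to limit you. Droplets in a winding channel mix within milliseconds, whereas at 1 µM, even a generous association constant of a million per molar per second gives a reaction time of about a second. A hairpin in your low salt will probably be slower. Three equal inlets would also dilute each strand threefold, but that is simply a matter of stock concentration.

That slow encounter does limit sensitivity. An intermediate lasting 10 milliseconds in a one-second reaction accounts for about one per cent of the molecules. You would therefore be looking for a small extra decay component, and any artefact of similar size matters.

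Could the oil extract your probe? DNA carries far too much charge to enter perfluorodecalin, but it could sit at the boundary. A droplet 50 micrometres across holds about 65 picolitres, or forty million hairpins at 1 µM, and has about 8,000 square micrometres of surface. That is 200 square nanometres per hairpin, enough room for all of them, and diffusion takes them there within seconds, sooner with stirring. Dabcyl is hydrophobic, and perfluorooctanol provides little barrier to adsorption. If dabcyl sticks, it could separate from fluorescein or distort the stem, creating new lifetimes. Because this could develop along the channel, your fit could report it as an annealing intermediate. Cuvettes have hundreds of times less surface per volume and would not reveal it.

I would therefore change the interface before collecting kinetics. I cannot be sure that adsorption will occur, but the risk is substantial and even a few per cent could mislead you. Replace perfluorooctanol with a PEG-based fluorosurfactant in a compatible fluorinated oil. Then run hairpin alone and preformed duplex separately in droplets, at the final concentrations, and confirm that their decays match the cuvette references all along the channel. Once they do, run the annealing reaction, accepting extra components only when they exceed the deviations in those controls.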